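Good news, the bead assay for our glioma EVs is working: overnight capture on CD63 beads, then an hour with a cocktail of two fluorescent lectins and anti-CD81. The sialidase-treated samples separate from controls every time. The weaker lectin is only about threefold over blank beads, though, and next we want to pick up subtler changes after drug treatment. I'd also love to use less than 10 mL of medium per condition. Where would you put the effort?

I'd put the effort into using fewer beads. The same EVs spread over fewer beads make each one brighter, which helps both sensitivity and medium use. Try your current number, a third and a tenth against 1, 3 and 10 mL of medium, concentrated to the same small volume on 100 kDa filters. Aim to acquire at least 1,000 single beads, and choose an input where signal still rises with dose.

Then I'd work through these:

- Lower the blank. Lectins can bind glycans on the capture antibody and blocker, so if stained blanks are much brighter than unstained beads, try a glycoprotein-free blocker, then a deglycosylated capture antibody.
- Titrate the weaker lectin over roughly 1 to 20 µg/mL for the best ratio to blank. If it remains dim, move it to Alexa Fluor 647, or use biotin with streptavidin-PE if your beads aren't streptavidin based.
- Compare each probe alone with the cocktail, since lectins can compete or bind the CD81 antibody. If one loses signal, incubating with it before adding the others may help. Recheck each channel against its single stain, and use separate wells if they still interfere.

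Before the drug study, mix untreated EVs with 10, 25 and 50% sialidase-treated EVs, with the enzyme removed, and run triplicates to see how small a change you can resolve. Normalize background-subtracted lectin medians to CD81, but keep the raw values too, because the drug may change CD81 itself.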